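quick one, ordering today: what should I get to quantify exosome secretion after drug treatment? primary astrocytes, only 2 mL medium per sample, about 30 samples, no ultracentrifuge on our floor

Order a plate-based exosome ELISA that works directly on medium. My pick is Fujifilm Wako's PS Capture kit, which needs only about 100 µL per well. Check that the detection antibody suits your species, as rodent cells may need a separate anti-CD81 or anti-CD63. One plate fits 30 duplicates plus standards, but get two so you can test dilutions.

Add an LDH kit, since dying cells inflate the signal, and use serum-free or EV-depleted medium with a cell-free blank. Clear samples at 300 g, 2,000 g and 10,000 g, normalize to cell number, and report the result as marker-positive EVs.

If the signal is weak, concentrate tenfold with 100 kDa centrifugal filters, which are worth adding today. If you have NTA access, small qEV columns let you confirm hits by counting.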